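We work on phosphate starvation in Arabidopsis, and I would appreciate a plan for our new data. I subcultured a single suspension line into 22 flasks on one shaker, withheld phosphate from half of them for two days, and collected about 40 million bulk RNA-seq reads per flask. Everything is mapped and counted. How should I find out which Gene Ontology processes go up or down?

The less replicates vary biologically, the more a gene's relative noise depends on its read count. In sister flasks, an abundant transcript can therefore far outscore a scarce one with the same fold change. Standard GSEA compares such scores against shuffled samples, where they disappear, and can call a process enriched on the strength of a few genes. Having eleven flasks per condition does not fix this.

Begin with edgeR dispersion estimates on your raw counts. Next, apply median-of-ratios normalization and divide each gene's difference in means by its summed group standard deviations. Draw boxplots of that score from low to high expression, a thousand genes at a time. This is your deciding evidence.

Should the boxes stretch steadily beyond the lowest few tens of counts, feed the full signed ranking to preranked GSEA, choosing classic scoring and gene-set permutation. Should they stay even, with dispersions largely above 0.1, shuffling samples is fine.

Finally, retest the processes you intend to publish with camera. Preranking has its own weakness, which is that coexpression exaggerates significance.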